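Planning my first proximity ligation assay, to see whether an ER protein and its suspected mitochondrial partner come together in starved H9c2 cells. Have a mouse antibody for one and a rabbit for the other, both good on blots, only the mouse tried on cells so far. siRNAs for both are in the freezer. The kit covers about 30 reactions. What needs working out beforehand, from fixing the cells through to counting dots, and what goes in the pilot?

Get both antibodies working together in ordinary immunofluorescence before opening the kit, especially the untested rabbit.

- Check that both epitopes face the cytosol and are present in the rat proteins. PLA reaches roughly 40 nm.
- Start with 4% PFA for 15 minutes and 0.1% Triton for 10. Titrate each primary from 1:100 to 1:1000, looking for the right organelle pattern.
- Confirm that each siRNA reduces staining and the blot band at 48 to 72 hours.
- If the rabbit won't stain, its epitope may be masked, so try methanol fixation, then antigen retrieval with SDS and heat. Results vary between labs, so recheck both antibodies against their knockdowns and make sure the organelles keep their shape.
- Settle starvation conditions, perhaps one to four hours in EBSS, and blot for changes in either protein.

Spend eight reactions on the pilot: fed, starved, each primary alone with both probes, each knockdown, control siRNA and a known positive pair. Starve the controls too. That leaves 22 for three independent repeats.

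Use about 40 µl per square centimetre, follow the kit timings exactly and keep wells humid, since drying creates background.

Take z-stacks at fixed settings and count dots in 30 to 50 cells per condition, blinded, with one threshold. Add DAPI and a cell outline stain so you can normalize to area, as starved cells shrink. If dots merge, dilute the primaries.

Both knockdowns should sharply reduce counts. Dots show proximity rather than binding, so later include an unrelated ER and mitochondrial pair to test whether contacts increase generally.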